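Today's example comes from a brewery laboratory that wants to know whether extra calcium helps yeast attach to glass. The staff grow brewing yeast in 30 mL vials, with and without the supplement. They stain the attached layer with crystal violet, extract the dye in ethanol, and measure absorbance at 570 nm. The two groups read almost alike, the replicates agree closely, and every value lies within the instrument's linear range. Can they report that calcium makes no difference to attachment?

They cannot say that yet. The instrument sees only dye that left the biofilm. Ethanol can leave some behind, and a treatment that changes the layer's density or composition can change how much. The supplemented yeast could therefore bind more dye while releasing the same amount. Replicates would all share that bias, and a linearity check cannot detect dye still on the glass.

The essential step is to extract those same vials again with acetic acid. Here is the whole procedure.

First, wash three times with water, stain for two minutes with 0.05% crystal violet, and wash three more times. Include uninoculated vials, with and without extra calcium, as blanks.

Second, add 5 mL of ethanol, making sure it reaches the entire stained ring. Shake gently for an hour and read at 570 nm.

Third, drain the vials and compare their remaining color against white paper.

Fourth, add 5 mL of 10% (v/v) acetic acid to every vial, including controls and those that look clean. After an hour, read at 570 nm against acetic acid. If color persists, repeat for all groups until readings approach the blank.

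Fifth, compare the groups for each fraction and report both. Absorbance depends on the solvent, so prepare standards in each before combining them. Dye mass equals blank-corrected absorbance times dilution factor times volume, divided by the standard curve's slope. Add the masses for each vial, then divide the ethanol mass by that total to estimate recovery.

If recovery is nearly complete or equal between groups, ethanol alone was adequate. Evidence for unequal recovery is limited, so this is how you learn whether it affects your yeast. Call staining unchanged only if the confidence interval for the difference in totals excludes effects that matter. Finally, the dye also binds matrix, so claims about cell numbers need a separate measurement.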